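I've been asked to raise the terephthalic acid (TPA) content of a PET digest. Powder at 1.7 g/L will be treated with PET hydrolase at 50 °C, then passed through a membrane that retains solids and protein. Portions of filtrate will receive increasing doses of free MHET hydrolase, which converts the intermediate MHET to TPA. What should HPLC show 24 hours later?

A helper titration read after one day sounds like those cases where prompt interference outruns a delayed benefit. During PET digestion, even a little of this enzyme can reduce 24-hour conversion despite purer product, with an intermediate optimum only near 48 hours. Results are mixed between labs, so I'd check for that in a one-pot reaction.

But the penalty requires ongoing depolymerization, and my filtrate will contain neither plastic nor PET hydrolase. Conversion is fixed before the helper arrives. I expect TPA to rise with dose and level off as MHET runs out, with total aromatic products unchanged. I'll go ahead and take the lowest dose that reaches the plateau.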